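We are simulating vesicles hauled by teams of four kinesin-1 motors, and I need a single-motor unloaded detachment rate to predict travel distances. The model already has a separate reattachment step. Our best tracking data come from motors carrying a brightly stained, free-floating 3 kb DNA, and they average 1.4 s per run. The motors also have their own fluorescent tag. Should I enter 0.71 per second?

Use 1/τ_bare instead. Even without appreciable drag, that DNA can stretch apparent runs by roughly 35-50%, probably because slow diffusion allows rebinding between frames. Your model would then count that reattachment twice. Fit the unstained motors in the same movies separately, with the same minimum duration, and bootstrap the ratio between groups. A rate near 1 per second is plausible, but evidence for the factor is limited, so use your measured value. Do not rescale data from taut tethers, because recoil already exposes detachments there as backward slips.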